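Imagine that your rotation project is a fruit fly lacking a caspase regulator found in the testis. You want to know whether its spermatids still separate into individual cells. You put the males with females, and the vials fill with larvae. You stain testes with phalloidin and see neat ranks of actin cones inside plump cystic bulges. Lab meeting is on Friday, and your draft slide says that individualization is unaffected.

Now, what have you actually seen? The larvae tell you that some cysts worked. The stain tells you that the cones moved. You have not seen a membrane around a single spermatid, and something like half the cysts could have failed outright. We have few examples of that, so I cannot give you the odds for your fly.

To find out, take several males aged two to four days, with matched controls, and section their testes for the electron microscope. Choose mature cysts, the central ones with differentiated mitochondria and a dark major derivative, because young cysts share cytoplasm naturally. Your controls reveal how often you pick an unfinished one.

Then ask two separate questions. Does each of the 64 spermatids have its own membrane? And has its excess cytoplasm gone? A cell can pass the first test and fail the second. Work out both failure fractions per male, and say "unaffected" only if both match controls within limits you chose in advance. On Friday, report the fertility and the cone movement, and leave the question open.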